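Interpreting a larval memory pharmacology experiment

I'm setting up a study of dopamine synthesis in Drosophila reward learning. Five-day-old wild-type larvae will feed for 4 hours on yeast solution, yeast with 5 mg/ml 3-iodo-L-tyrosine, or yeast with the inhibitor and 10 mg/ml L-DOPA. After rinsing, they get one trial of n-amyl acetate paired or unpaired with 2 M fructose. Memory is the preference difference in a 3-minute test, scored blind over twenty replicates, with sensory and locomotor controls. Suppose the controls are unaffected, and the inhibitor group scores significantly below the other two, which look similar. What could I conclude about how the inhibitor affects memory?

You could conclude that 3-iodo-L-tyrosine impairs short-term odour-sugar memory, most likely by reducing dopamine synthesis.

The inhibitor blocks tyrosine hydroxylase, which makes L-DOPA, so supplying L-DOPA bypasses the blocked step. Recovery with the inhibitor still present is what that mechanism predicts. The paired versus unpaired comparison isolates associative memory, and the unaffected controls argue against faulty smell, taste or movement.

Could L-DOPA simply raise scores by itself? To mislead you, the inhibitor would have to impair memory through some unrelated route, while L-DOPA added a separate boost of about the same size. That is a strained alternative when the two compounds are an enzyme's inhibitor and its product, and scores return to about the control level. An L-DOPA-only group would test it directly, but restored synthesis is the reasonable reading without one.

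Because the drug is fed before training and testing follows promptly, the conclusion covers learning and recall together. Your result would support a requirement for dopamine synthesis in normal larval reward memory.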